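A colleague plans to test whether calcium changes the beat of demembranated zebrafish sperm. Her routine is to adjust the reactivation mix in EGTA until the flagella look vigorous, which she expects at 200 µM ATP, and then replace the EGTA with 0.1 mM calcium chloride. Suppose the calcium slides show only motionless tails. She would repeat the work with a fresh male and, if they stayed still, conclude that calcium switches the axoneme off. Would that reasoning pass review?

It would not, because the arrest depends on the ATP level she has chosen. In demembranated zebrafish sperm, going above 50 µM ATP gives a faster beat in EGTA but fewer reactivated cells. At pCa 4, or 100 µM free calcium, the loss is greater, and 150–200 µM ATP can leave nothing beating. Sperm in that same calcium still beat at 50 µM ATP.

Tuning for vigor in EGTA thus steers her toward the concentrations that serve her calcium slides worst. A fresh male would not settle the matter, since his sperm would meet the same mixture.

She should divide one preparation among 50, 100, 150 and 200 µM ATP, each with either 0.1 mM EGTA or 0.1 mM calcium chloride. All eight mixes should contain 50 µM ADP, which makes beat frequency less variable in EGTA. For each, she should count the proportion beating as well as measuring frequency.

My recommendation is to build the comparison on one level that keeps both groups moving, beginning with 50 µM ATP and 50 µM ADP.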